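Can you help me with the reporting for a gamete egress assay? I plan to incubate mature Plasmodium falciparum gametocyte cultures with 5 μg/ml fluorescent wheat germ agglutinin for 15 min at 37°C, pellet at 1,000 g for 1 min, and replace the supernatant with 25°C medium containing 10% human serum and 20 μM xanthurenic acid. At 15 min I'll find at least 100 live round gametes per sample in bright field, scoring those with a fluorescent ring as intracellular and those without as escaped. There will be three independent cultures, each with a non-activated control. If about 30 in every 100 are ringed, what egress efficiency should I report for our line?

Thirty ringed cells in every 100 means 70 have shed their red cell membrane, giving 70% egress. That would be an underestimate if leftover wheat germ agglutinin coated escaped gametes and gave them rings too, which is worth considering because you have no separate wash.

However, the ring comes from lectin bound to the abundant sialic acid and N-acetylglucosamine of the erythrocyte surface, and the sparsely glycosylated gamete offers very little comparable target. Replacing the supernatant also removes most free lectin, leaving roughly a tenth or less, and glycoproteins in the 10% serum compete for what remains. Carryover is therefore very unlikely to produce anything resembling an erythrocyte ring, so the straightforward reading holds.

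Calculate unringed round gametes divided by all round gametes for each culture, then give the mean and standard deviation of the three values, with the numbers counted and the non-activated controls alongside. Report an egress efficiency of about 70% of rounded gametes at 15 minutes after activation.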